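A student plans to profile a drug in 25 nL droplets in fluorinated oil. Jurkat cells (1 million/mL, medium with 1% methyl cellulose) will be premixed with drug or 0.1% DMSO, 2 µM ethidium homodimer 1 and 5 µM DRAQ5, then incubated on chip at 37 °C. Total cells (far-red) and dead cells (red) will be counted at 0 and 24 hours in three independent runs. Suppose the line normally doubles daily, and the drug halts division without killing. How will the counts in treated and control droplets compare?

Let's start with what is in a droplet. At 1 million cells per mL, 25 nL holds about 25 cells. If everything behaved ideally, we would see controls go from 25 to about 50, while treated droplets stayed near 25, with few dead cells in either. That whole difference depends on the controls dividing.

Could the droplet itself stop them? We have 1 nL of medium per cell, as in a fairly dense flask, and fluorinated oil carries oxygen well. Jurkat cells can normally reach 2 million per mL, and methyl cellulose is well tolerated. Provided evaporation is controlled, we might lose some growth, but hardly all of it.

Now we look at the dyes, which are present for the entire day. Ethidium homodimer is largely excluded by intact cells, so it matters little. DRAQ5, however, enters living cells and binds their DNA. It is an anthraquinone related to mitoxantrone, and it interferes with replication and other DNA processes, causing arrest, often in G2, and eventually death. At 5 µM we supply 5 fmol per cell, against roughly 10–20 fmol of DNA base pairs, so this is a heavy load. A concentration suitable for a brief endpoint stain is very likely to stop division over 24 hours, and the DMSO controls receive it too.

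So we should expect both sets of droplets to stay near their starting count of about 25, possibly with more dead cells in both from the dye. The drug would falsely appear inactive, and normalization cannot recover growth that never happened. We should leave DRAQ5 out of the incubation and count total cells in brightfield or with a fluorescent nuclear protein, or add it only at the endpoint. Once the controls are shown to double on chip, we can expect the treated count to be about half theirs.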